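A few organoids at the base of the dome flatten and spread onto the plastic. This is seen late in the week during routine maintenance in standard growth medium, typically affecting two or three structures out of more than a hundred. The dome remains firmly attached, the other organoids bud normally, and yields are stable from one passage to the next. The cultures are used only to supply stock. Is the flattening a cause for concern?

No, this is normal. Organoids that settle near the bottom before the matrix sets can touch the plastic as they grow, then attach and spread. It tends to show late in the week because they are larger and the matrix has softened. Two or three in over a hundred, with normal budding and stable yields, is no reason to change your routine.

Carry on passaging as usual. The flat patches generally stay behind when you lift the dome, so just avoid scraping them up. If you'd like fewer, plate onto prewarmed plastic and invert the plate for the 10 to 15 minutes that the domes take to set.

It would only deserve attention if the proportion rose steadily or yields fell. In that case, check that leftover medium on the pellet isn't diluting the matrix, and passage a day earlier.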